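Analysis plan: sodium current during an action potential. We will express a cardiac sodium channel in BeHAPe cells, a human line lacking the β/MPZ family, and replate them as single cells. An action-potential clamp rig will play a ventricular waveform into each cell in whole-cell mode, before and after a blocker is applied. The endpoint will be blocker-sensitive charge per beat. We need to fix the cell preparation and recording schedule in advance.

Use conditioned medium for every wash, resuspension and replating. BeHAPe cells stay smooth in it, whereas resuspension in fresh medium makes their membranes bleb and leaves them unusable for patching, with any voltage command. To make it, grow BeHAPe cells to confluence in IMDM with 10% fetal calf serum, culture them another week, filter the medium at 0.22 µm and refrigerate it. Pipette lightly, as shear likely promotes blebbing too. Even well-prepared cells give low throughput, so we will start the medium over a week ahead and spread recordings across several sessions.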